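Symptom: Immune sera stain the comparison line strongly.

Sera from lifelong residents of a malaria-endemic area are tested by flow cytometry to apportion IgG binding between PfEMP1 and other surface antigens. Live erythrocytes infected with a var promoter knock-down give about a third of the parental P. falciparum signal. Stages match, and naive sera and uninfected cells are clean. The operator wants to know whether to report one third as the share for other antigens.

Likely cause: A var knock-down apparently still displays some PfEMP1. Treating its whole signal as other antigens can inflate that share about twofold.

Remedy: Substitute a matched SBP1 knockout, or digest both lines as intact cells with 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, alongside PBS mocks. Stop with inhibitor, wash and stain with serum at 1:10. Avoid 1 mg/mL, which also cleaves the RIFINs that reportedly withstand mild digestion.

After removing uninfected-cell and naive backgrounds, let P be mock parental, K mock knock-down, and T digested knock-down or untreated knockout. Report **T/P for other antigens and (P − T)/P for PfEMP1**, with (P − K)/P as a conservative PfEMP1 figure.

Checks: The explanation rests on scant, indirect evidence. Titrate 0, 5 and 10 µg/mL, expecting the lines to converge. Persistently higher parental binding suggests incomplete digestion, differing other antigens, or resistant PfEMP1, for which this remedy fails. Blot for RIFIN and STEVOR, since losing them would exaggerate the PfEMP1 share.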